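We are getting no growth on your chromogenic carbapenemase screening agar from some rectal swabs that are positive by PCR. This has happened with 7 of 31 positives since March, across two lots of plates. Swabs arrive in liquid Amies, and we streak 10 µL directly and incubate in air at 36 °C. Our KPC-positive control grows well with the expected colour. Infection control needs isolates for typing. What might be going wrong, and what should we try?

The likeliest cause is too few organisms for a 10 µL direct streak, followed by weak carbapenemase producers being inhibited by the agar. Two lots and a good KPC control make a batch fault unlikely, although that control says little about sensitivity to weaker enzymes.

Start by comparing the genes and Ct values of the seven misses with those of the 24 recovered. Late Ct values across several genes suggest low numbers, which enrichment should help. Early values, particularly for OXA-48-like genes, suggest inhibition. OXA-244 producing E. coli is well known for failing on carbapenemase agars, and some VIM producers also have low carbapenem MICs.

Vortex the remaining Amies and plate 100 µL each on the screening agar, an ESBL agar and MacConkey with ertapenem and temocillin disks. Add an OXA-48 selective agar if that gene predominates, because producers without an ESBL may also fail on ESBL plates. Put another 100 to 200 µL into 5 mL of tryptic soy broth, incubate overnight and subculture to the same media. Leave carbapenem out of this broth, as it can suppress the strains you want. Your incubation conditions are fine.

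Pick each colony type, including colourless ones and those nearest the disks, and confirm by lateral flow or PCR. For Enterobacterales, use the meropenem screening cutoff of an MIC above 0.125 mg/L or a zone below 28 mm, since producers can test clinically susceptible. If growth is heavily mixed, PCR on a sweep tells you which plate is worth picking from.

If the broth and sweeps are PCR negative, the original signal may have come from organisms killed by antibiotics, a host that does not grow under these conditions, or a false positive. Request a fresh, visibly soiled swab or stool, maintain precautions meanwhile, and refer persistent cases to your reference laboratory.

Finally, challenge both lots with about 100 CFU of an OXA-48 control such as K. pneumoniae NCTC 13442, alongside blood agar. Poor recovery warrants a technical complaint quoting both lot numbers.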